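A bat in a cool roost may leave for its evening flight with its skin still cold. Ecologists who take that departure reading as normal warmth set their cutoff for torpor too low, and miss hours of it.

Virologists often divide a cell line's uptake of test particles by its uptake of particles bearing a supposedly universal coat protein. Some lines resist that control, probably because its particular entry route is blocked, so their scores are inflated.

In both cases, the yardstick varies and the subject gets the blame.

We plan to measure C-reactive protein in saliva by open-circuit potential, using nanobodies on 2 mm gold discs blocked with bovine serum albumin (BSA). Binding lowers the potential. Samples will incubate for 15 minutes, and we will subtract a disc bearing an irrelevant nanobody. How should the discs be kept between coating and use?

| Case | Yardstick | Disturbance | Error |
|---|---|---|---|
| Bats | Departure temperature | Falls in cool roosts | Torpor hidden |
| Cells | Control entry | Falls in resistant lines | Entry inflated |
| Discs | Control potential | Can rise after protein contact | Binding exaggerated |

The analogy directs attention to the control, but the rise is a particular fact about these surfaces, and its mechanism is unknown. It can occur despite BSA, with proteins that rinse away, and buffer blanks miss it. Subtracting it deepens the apparent fall.

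Ecologists and virologists can choose another yardstick. Here you can steady the existing one. Store all discs, sensing and control, overnight at 4 °C in 10 nM lysozyme in 1× PBS. Rinse, incubate for 15 minutes in blank sample buffer, then rinse and take baselines in 0.001× PBS. Using spares, confirm that target-free saliva leaves controls within blank variability and that sensing discs still detect the target.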